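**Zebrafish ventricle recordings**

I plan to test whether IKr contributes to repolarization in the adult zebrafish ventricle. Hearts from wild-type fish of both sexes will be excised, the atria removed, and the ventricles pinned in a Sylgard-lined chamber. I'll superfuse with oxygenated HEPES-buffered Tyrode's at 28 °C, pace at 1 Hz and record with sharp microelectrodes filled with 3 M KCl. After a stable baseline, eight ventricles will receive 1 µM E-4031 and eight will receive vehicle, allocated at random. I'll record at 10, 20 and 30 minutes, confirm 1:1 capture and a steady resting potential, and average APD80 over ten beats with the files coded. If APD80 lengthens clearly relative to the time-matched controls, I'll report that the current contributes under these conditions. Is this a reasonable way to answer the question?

For APD80 to answer your question, E-4031 has to reach the impaled cells and lengthen their action potentials by blocking the intended channel. The drug is water soluble enough that large losses to tubing or Sylgard are unlikely, and continuous superfusion replaces what is taken up. Penetration into the deepest trabeculae may lag, but you will mostly record near the surface, and 30 minutes of pacing gives the channels many openings in which to be blocked. Incomplete access would in any case shrink the effect.

Selectivity is the next concern. At 1 µM, E-4031 should block erg channels substantially with little effect on sodium, calcium or other potassium currents. Zebrafish ventricle relies mainly on a different erg paralogue from the human heart, but it is drug sensitive, and your claim concerns the current without naming a gene.

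Rate could confound the result, because action potential duration depends on cycle length and IKr block can slow spontaneous beating. Removing the atria and pacing deals with this. A baseline duration of roughly 250 to 350 ms leaves considerable room for prolongation within a one-second cycle. Residual pacemaker tissue near the atrioventricular junction could compete with the stimulus, or marked prolongation could cause dropped beats, but your capture check would expose either. The rate is slower than the natural one at 28 °C and may enlarge the effect, which your phrase "under these conditions" covers.

Finally, contraction can loosen an impalement, and an excised ventricle can deteriorate, either of which would distort the voltage used to define APD80. Requiring a steady resting potential guards against the former, while time-matched vehicle recordings account for rundown and any effect of electrode leakage.

I would go ahead as planned. I am confident that clear prolongation relative to vehicle, with capture and resting potential maintained, would support a contribution of IKr to ventricular repolarization in this preparation. The risk of these artefacts producing that pattern on their own is low.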